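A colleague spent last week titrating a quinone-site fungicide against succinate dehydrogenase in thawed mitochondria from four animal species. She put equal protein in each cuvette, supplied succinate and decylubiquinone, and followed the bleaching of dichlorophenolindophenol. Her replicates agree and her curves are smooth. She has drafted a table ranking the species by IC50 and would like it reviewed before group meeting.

This table risks understating potency and misranking the species, because decylubiquinone competes with the fungicide to an extent that can differ among them. She should repeat the titrations without added quinone, following succinate-driven cytochrome c reduction at 550 nm with cyanide present and the malonate-resistant rate subtracted. Samples need matching uninhibited enzyme activity, which equal protein does not guarantee. Because this readout includes complex III, she should also titrate each species using 20 mM glycerol-3-phosphate as substrate, again on endogenous quinone. A far higher IC50 there assigns the effect to succinate dehydrogenase.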